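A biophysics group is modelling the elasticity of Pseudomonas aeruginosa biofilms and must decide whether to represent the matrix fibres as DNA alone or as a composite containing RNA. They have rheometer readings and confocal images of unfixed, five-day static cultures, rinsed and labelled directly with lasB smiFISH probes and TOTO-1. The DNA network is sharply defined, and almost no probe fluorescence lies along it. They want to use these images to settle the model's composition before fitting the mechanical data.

The choice depends on what produces a bright pixel. As a simple description, write

S(d) = k × R × a(d) × f(d) + B(d).

Here S is probe signal on fibres, k is brightness per labelled transcript, R is the amount originally present, a is the accessible fraction, f is the fraction retained and B is background. The variable d is the DNase I dose applied before probing.

At zero dose, f is near one but a is near zero, because extracellular DNA shields the bound RNA, probably through hybrids. Thus S is roughly B whatever R may be. The existing images cannot justify a DNA-only model.

Cutting some DNA raises a, while cutting too much drives f towards zero. Their product is therefore useful only at intermediate doses, which must be found for each enzyme batch.

1. Incubate parallel unfixed biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in 100 mM Tris, pH 7.5, containing 25 mM MgCl2 and added CaCl2.
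2. Rinse with nuclease-free water and equilibrate in fresh 40% formamide, 1× SSC for 15 minutes at 22°C.
3. Hybridise overnight with FLAP-annealed probes at 37°C, sealed and dark. Wash, stain with 2 µM TOTO-1 for 15 minutes and image.
4. Estimate B from equally digested knockout, scrambled-probe and FLAP-only samples.
5. After thresholding, calculate Manders M = probe intensity in DNA-positive pixels / total probe intensity.
6. Adopt the smallest dose giving clear signal along continuous fibres, usually 0.05–0.1 mg/mL.

Specific signal would support including RNA as a component. Since a and f remain unknown, it cannot supply an RNA mass fraction, nor does it prove that RNA bears load. A blank for lasB would not exclude other transcripts. Take the model's network geometry from the undigested sample.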